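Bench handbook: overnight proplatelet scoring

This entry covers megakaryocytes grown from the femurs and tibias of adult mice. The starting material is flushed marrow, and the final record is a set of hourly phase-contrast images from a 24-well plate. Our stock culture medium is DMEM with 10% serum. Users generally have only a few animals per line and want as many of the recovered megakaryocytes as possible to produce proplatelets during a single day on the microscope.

Move the cells into serum-free medium immediately after enrichment. Putting them back into stock medium is convenient, but fewer will form proplatelets. Extension is almost confined to G1, and serum withdrawal appears to keep mature cells in that phase.

1. Grow the marrow for three to four days in stock medium with 50 ng/mL thrombopoietin and 100 U/mL hirudin. Earlier starvation could restrict polyploidization.
2. Enrich on an albumin gradient and wash gently without serum to limit carryover.
3. Resuspend promptly in warm, serum-free DMEM. Hirudin is now optional, because starved marrow cells respond without it. The value of thrombopoietin here is unresolved, so keep it uniform across comparisons.
4. Photograph every hour for 24 hours. Report 100 × proplatelet-bearing megakaryocytes / all megakaryocytes, and verify that extensions are beaded and rich in tubulin.
5. Measure the benefit yourself, since support comes from one laboratory and findings elsewhere are mixed. Run at least three independent preparations in both media, testing hirudin and thrombopoietin in spare serum-free wells. Record viability and cell numbers, because loss of round cells raises the percentage artificially.
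6. Confirm the response by looking for brighter cyclin D1 at three hours and more cells with clustered, pericentrin-positive centrosomes at four. Clustering is not a proven cause. Ki67 may rise, so its persistence does not indicate failure.
7. Include serum wells when examining shape, cell cycle control or stimulants. Starvation yields smaller, more plentiful tips and could hide a stimulant's effect.
8. Where serum is unavoidable, try 50 nM palbociclib alongside vehicle. This CDK4/6 inhibitor also promotes proplatelets in marrow cells, although adding it to starvation has no established advantage.

Do not assume that the gain extends to human cells or longer assays, or that any released platelets are functional.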